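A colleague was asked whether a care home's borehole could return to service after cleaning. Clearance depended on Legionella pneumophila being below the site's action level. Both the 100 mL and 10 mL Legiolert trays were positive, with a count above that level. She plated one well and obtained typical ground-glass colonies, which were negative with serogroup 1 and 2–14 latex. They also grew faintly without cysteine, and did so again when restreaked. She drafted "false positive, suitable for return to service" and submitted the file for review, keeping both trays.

The clearance should be held, because these results do not exclude L. pneumophila. Some environmental strains grow slowly and sparsely without cysteine and also react with neither latex reagent. Her two tests can therefore be wrong together. Restreaking addressed nutrient carryover, but such strains grow on the fresh plate too. She should proceed as follows.

1. Replace the conclusion with "presumptive L. pneumophila, identification pending." This correction matters most, since it prevents reopening on an unproven negative. The wording stands if species testing cannot be obtained.

2. Run mip qPCR directly on well fluid, which saves days of plating. Centrifuge 1 mL for two minutes at 13,000 × g, take up the pellet in 200 µL of water, and heat for ten minutes at 95°C. Each 10 µL reaction receives 1 µL.

3. Run MALDI-MS in duplicate on a colony or a washed, extracted pellet. At least one score must exceed 2.00, and "no identification" decides nothing. Because this count exceeds the action level, she should seek agreement between the two methods.

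4. Report the species as confirmed if either method identifies it, and describe the unusual findings. If mip is positive and the serogroup 1 marker srkA is negative, report non-serogroup 1. Include the cysteine result if the prescribed method requires it.

5. If that well does not confirm, test the other positive wells, including those in the 10 mL tray, where competing organisms may interfere less. Check any latex-positive isolates too, since latex can also react falsely.

6. Conclude "false positive" only if these also fail, ideally with MALDI-MS naming a cross-reacting organism such as Stenotrophomonas maltophilia.

Evidence on how often these strains occur is thin, and her isolate may yet be something else. If it is confirmed, however, the count stands and the borehole has not met the condition for reopening.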